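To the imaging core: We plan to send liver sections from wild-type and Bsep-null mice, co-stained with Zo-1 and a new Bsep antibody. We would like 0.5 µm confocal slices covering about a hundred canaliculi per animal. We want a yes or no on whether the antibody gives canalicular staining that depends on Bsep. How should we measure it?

Thin planes through hollow structures catch varying amounts of membrane, so some readings will be low for purely geometric reasons. A canalicular center can fall on lumen instead of microvilli. This probably weakens central scores in retrieval experiments, for which we use junction windows over nearby cytoplasm.

Some of your centers may be dim too, but that can't change your answer. No plane can create Bsep in a null liver, and a hundred wild-type canaliculi will present plenty of membrane.

We will outline whole canaliculi using Zo-1, centers included, and compare mean antibody intensity at identical settings. Clear wild-type staining with only background in the nulls means yes.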